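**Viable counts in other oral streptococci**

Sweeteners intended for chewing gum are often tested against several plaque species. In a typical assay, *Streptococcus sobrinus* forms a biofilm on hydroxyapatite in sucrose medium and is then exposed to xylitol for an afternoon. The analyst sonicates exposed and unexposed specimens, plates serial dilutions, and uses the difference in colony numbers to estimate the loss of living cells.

Fewer colonies can also mean larger clumps. In the related *S. mutans*, xylitol can make biofilms withstand sonication within four hours, seemingly through a lectin that anchors cells to their matrix. Whether *S. sobrinus* behaves likewise must be tested. Sonicate exposed and unexposed specimens for increasing times and inspect each suspension under the microscope. Select the earliest time at which even the most stubborn specimen is dispersed, provided that control viability is preserved, and process everything that way. Success with unexposed specimens alone does not validate the assay.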